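# Counting rolling circle products on slides

On a flat streptavidin-coated slide, rolling circle products made in ordinary buffer can spread into faint, uneven shapes with several intensity peaks. Anyone counting one spot as one DNA circle then risks missing some products and splitting others.

Include 15% PEG 4000 during amplification. It gives more numerous, brighter and rounder spots, and can yield about one per captured circle. Leave out compaction oligonucleotides, which shrink products but can give far fewer spots than PEG.

PEG may reduce sticking to the surface and let the DNA coil. Alternatively, crowding may condense the DNA directly or help the polymerase bind.

## Procedure

1. Capture circles, already hybridized to biotinylated primers, from 40 µl of 5 mM Tris (pH 7.5), 0.5 mM EDTA, 0.05% Tween 20 and 1 M NaCl for two hours at 37 °C. Expect to lose about half. Drying them onto the slide is faster but recovers far fewer.
2. Amplify for two hours at 37 °C in 40 µl of phi29 buffer containing 15% PEG 4000, 0.25 mM dNTPs and 8 units of phi29 polymerase.
3. Stain, image and count. Keep circle input between roughly 1 fM and 10 pM. Spots begin merging at the upper limit.
4. For absolute counts, run a dilution series and compare total spots with captured circles. A workable estimate of capture is input minus unbound circles, measured by digital PCR across the ligation junction. Ligation losses need separate calibration.

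## Where this applies

These results hold on SurModics TRIDIA BA slides with Monserate phi29 polymerase, where near-complete detection is established for 68-nucleotide circles. The spreading, the 15% optimum and that efficiency shouldn't be assumed with another coating or reaction mix. In any counting assay, one spot per molecule needs verifying, because even a linear dilution series can hide a constant missed fraction.

On a similar surface, amplify about 100 fM of circles with 0% and 15% PEG in duplicate, including a no-circle blank. Use identical imaging and analysis settings, and inspect the raw images. If PEG helps, titrate from 10% to 20%. If both conditions are poor, check ligation, capture, enzyme and coating.

## When ordinary buffer is right

Ordinary buffer suits solution amplification for DNA preparation or bulk readout, where spot shape cannot matter. On preliminary evidence only, PEG does not improve product number or shape in solution, or for proximity ligation in cells and tissues.

Keep your usual mix if it already gives single round spots whose count matches an independent measure of captured circles. Otherwise, when counting on a flat surface, include 15% PEG from the first run, beside a no-PEG control.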